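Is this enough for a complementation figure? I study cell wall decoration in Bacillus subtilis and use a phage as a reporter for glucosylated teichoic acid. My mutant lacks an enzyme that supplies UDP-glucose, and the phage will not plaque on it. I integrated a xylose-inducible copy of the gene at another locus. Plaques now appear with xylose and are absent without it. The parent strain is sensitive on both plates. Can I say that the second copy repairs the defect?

Most people would show the plates with and without xylose and stop there. However, those plates differ in available sugar as well as expression, and a sugar can restore infection in a metabolic mutant by itself. Your always-sensitive parent would hide that.

Integrate the empty cassette into the mutant. Titer the phage on that strain, the parent and your complemented strain, each with and without xylose. Divide each titer by the parent's titer on the matching medium.

Look first at the empty-cassette mutant on xylose. If it remains resistant while your complemented strain is sensitive, you have your figure. If it partly recovers, only the extra gain belongs to the gene. If both are equally sensitive, repeat with the native promoter.

Don't skip this because xylose has no obvious route around your block, or because wall glucose measures low. Rescue can occur without a known route, and a little receptor may suffice. The evidence for such rescue is narrow and comes from another species, so these plates are how you find out for Bacillus.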